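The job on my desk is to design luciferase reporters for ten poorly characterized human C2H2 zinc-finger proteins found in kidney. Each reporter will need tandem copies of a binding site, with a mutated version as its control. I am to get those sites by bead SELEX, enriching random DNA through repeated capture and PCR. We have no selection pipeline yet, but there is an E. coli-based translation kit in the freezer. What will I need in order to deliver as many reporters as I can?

I can't design a reporter without a motif, so protein source is my biggest decision. The freezer kit is a poor bet. Human C2H2 arrays give bead SELEX motifs less than a fifth of the time from E. coli-based translation or HEK293 lysate, and approximately half the time from wheat germ extract. Even if some of that gap turns out to reflect constructs or bead handling, I have no pipeline to preserve. I'll start in wheat germ and budget for about five reporters initially.

I need N-terminal eGFP fusions and TNT SP6 high-yield wheat germ extract, at 5 µL per selection per cycle. For capture, I'll put ab290 anti-GFP antibody on Protein G Mag Sepharose Xtra, with 1 µL of slurry for each selection.

Beads and plates get 15 minutes in bovine serum albumin and a wash. Protein goes on for one hour at room temperature, followed by another wash. The library then gets its own hour at room temperature. My buffer will be 20 mM HEPES at pH 7, with 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20.

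I'll wash extensively, release the DNA by heating and amplify it, ending on one additional cycle with double primers and nucleotides. Because my library is random, I'll cut down single-stranded artifacts between rounds. That means adding 1:10 volume of 100 mM acetic acid to the PCR, then 0.75 U of mung bean nuclease, and holding it at 30 °C for an hour.

Green beads won't tell me which preparations work, since failures often fluoresce equally well. I want motifs that repeat, preferably backed by a gel shift. Blanks get another try in HEK293 lysate, and double failures stay unresolved in my report. I'll order reporter inserts for the proteins with reproducible motifs.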